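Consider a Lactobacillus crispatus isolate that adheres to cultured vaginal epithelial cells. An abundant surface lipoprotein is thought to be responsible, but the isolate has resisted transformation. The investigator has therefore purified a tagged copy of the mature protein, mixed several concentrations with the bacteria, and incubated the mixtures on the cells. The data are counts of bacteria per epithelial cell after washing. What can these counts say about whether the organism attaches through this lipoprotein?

Begin with the ways a bacterium can end up being counted. Let control attachment equal one. Added protein occupies host sites and removes a fraction C of that attachment. If the protein can also bind the bacterial surface, it creates new tethers, contributing an amount B on the same scale. As simple bookkeeping, relative attachment is

R = 1 − C + B.

The question concerns C, but the counts reveal only B − C. Furthermore, C cannot exceed one, whereas B can be large enough to lift attachment tenfold or more. Even complete competition can thus be hidden, and a higher dose may enlarge B. To recover C, we must eliminate B physically, which dictates the procedure.

1. B requires binding to both partners. Measure binding to intact lactobacilli and to epithelial cells separately by flow cytometry, against antibody-only backgrounds. Without bacterial binding, the existing protein will serve.
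2. If both bind, keep only the ligand-binding domain, located from a predicted structure. Try deleting the N-terminal region first, since a protein lacking just its signal peptide may still bind bacteria.
3. Verify that host binding survives and bacterial binding is at background. Move the boundaries otherwise, because even weak binding can make B exceed C.
4. Incubate cells and bacteria for an hour with fragment, full-length protein or irrelevant protein in parallel. Begin at 0.1–10 µg/ml and extend upward until the fragment saturates the cells.
5. Obtain R by dividing bacteria per cell by the irrelevant-protein value. For the fragment, B is approximately zero, so percent inhibition is 100 × (1 − R).

A fragment R below one beside a full-length R above one supports both tethering and a role in attachment. B alone says nothing certain about the native protein, and C includes sites shared with paralogs, so genetic confirmation remains desirable. If a saturating fragment leaves R at one, other adhesins may suffice, and another cell line should be tried.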